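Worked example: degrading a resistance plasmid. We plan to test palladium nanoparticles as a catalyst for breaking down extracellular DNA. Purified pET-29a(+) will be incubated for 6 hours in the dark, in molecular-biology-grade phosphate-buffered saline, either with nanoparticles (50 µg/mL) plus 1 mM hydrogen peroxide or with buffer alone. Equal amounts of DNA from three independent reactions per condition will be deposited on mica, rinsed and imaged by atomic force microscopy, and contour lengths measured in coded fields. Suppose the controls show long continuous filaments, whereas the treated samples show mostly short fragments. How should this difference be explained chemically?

My treated tubes differ from the controls in two ingredients, so I first ask whether peroxide could do this alone. Hydrogen peroxide barely reacts with the DNA backbone directly and needs a redox-active metal or light to generate strong oxidants. Trace iron in the buffer could cause some nicking, but a nicked plasmid still looks full length. This one is about 5.4 kb, or roughly 1.8 µm, and reducing most copies to short pieces takes several double-strand breaks each. From random nicking, that means roughly a hundred or more nicks per molecule. I would not expect that from 1 mM peroxide in clean buffer over six dark hours.

Next I wonder whether deposition really affects both samples equally, since only one contains particles. Palladium could bind DNA and carry some away in the rinse, or compact it. That would mainly give fewer molecules, clumps or particle-decorated strands. Selective loss of long molecules could enrich existing fragments, but the controls show few to enrich. Abundant short, free filaments therefore indicate real cutting.

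I would explain the difference as palladium-promoted oxidative strand cleavage. The metal surface activates peroxide to form reactive species, plausibly surface-bound oxygen or hydroxyl species and perhaps free hydroxyl radicals, even while much of the peroxide simply decomposes to water and oxygen. These oxidants abstract hydrogen from deoxyribose and damage bases, and nearby breaks on opposite strands sever the duplex. The images do not identify the oxidant, and peroxide-only and particle-only reactions would quantify each contribution, but I expect peroxide alone to leave the plasmid largely full length.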